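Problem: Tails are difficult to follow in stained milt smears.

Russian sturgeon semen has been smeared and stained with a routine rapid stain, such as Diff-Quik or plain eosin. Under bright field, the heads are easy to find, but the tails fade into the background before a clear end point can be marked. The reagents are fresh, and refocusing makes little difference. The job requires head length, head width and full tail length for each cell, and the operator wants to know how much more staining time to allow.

Solution: Change to Spermac, starting from unstained smears. Extra time in the present stain will spoil the head measurements.

Cause: Diff-Quik stains the tails of this species poorly and swells the heads, and fixing does not prevent it. Swelling is already present on the standard schedule. By a minute per solution it is pronounced, yet the tails remain faint. At five seconds per solution the heads keep their shape, but the tails can hardly be seen. Eosin by itself likewise gives weak outlines when brief and swollen heads when prolonged. Heads you have already measured may therefore be too large, however consistently the slides were handled.

Procedure:

1. Place a few smears in the fixative supplied with Spermac for 5 minutes.
2. Let them dry in air at 37 °C for 15 minutes.
3. Give them 1 minute in solution A, and wash with tap water.
4. Repeat the minute of staining and the wash with B, and then with C.
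5. Allow them to air-dry, and take photographs at 1000×.
6. Confirm that heads are undistorted and tails are visible to the tip, then process the other slides.
7. Measure around 30 cells from each male. Head length includes the acrosome, and tail length includes the midpiece. Keep a separate record of cells with an acrosomal filament, which marks a reacted acrosome.

Checking the repair: Sizes should be near electron microscopy values, which in round terms are 8 µm by 1.5 µm for the head and just over 50 µm for the tail. Suspect swelling if heads are rounded or far broader. If tails fall far short, their tips may not have stained.

Limits: This advice has a narrow evidence base, and neither the extent nor the mechanism of the swelling is known. If your species or fixation differs, check stained heads against unstained ones before relying on them. Eosin-nigrosin can still be used to score membrane integrity.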